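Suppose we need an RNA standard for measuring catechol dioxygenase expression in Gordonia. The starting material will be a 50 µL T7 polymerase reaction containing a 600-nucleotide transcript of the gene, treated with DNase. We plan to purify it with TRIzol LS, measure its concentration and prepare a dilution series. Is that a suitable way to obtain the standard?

Work from where the measured RNA comes from:

RNA recovered = RNA present × fraction released × fraction retained during purification.

With intact Gordonia or Rhodococcus cells, both fractions matter. Steel-bead beating mostly fails, and lysozyme paired with TRIzol LS does not work for every strain. For pellets, one therefore uses 40 mg/mL lysozyme for 1 h at 37 °C, followed by an RNA Solo column.

Here, T7 polymerase makes the RNA directly in solution. The fraction released is 1, and Gordonia contributes no cell material. Only ordinary purification remains, which TRIzol LS handles well.

Bring the reaction to 250 µL with RNase-free water and mix with 750 µL of reagent. After five minutes, shake with 200 µL of chloroform and spin at 12,000 × g for 15 minutes at 4 °C. Precipitate the aqueous phase with 500 µL of isopropanol, wash with 75% ethanol, and redissolve. Confirm the transcript's size on a gel and quantify it.

Go ahead with TRIzol LS and make the dilution series as planned.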